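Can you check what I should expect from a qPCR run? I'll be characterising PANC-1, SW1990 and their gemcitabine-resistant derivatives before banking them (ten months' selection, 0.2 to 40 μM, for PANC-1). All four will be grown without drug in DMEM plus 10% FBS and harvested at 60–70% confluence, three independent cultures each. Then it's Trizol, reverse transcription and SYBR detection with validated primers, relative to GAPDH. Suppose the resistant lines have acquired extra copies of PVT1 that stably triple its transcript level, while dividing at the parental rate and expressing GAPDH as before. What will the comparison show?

Relative qPCR measures PVT1 RNA against GAPDH RNA, so the result depends on whether either differs between the cultures at harvest. With primers near 100% efficiency, each doubling of template brings the threshold crossing forward by one cycle, and a tripling brings it forward by log2(3), or about 1.6 cycles.

You might wonder whether growing the resistant cells without gemcitabine will erase the difference. That would matter if PVT1 were only transiently induced by the drug, or if the extra copies were quickly lost without selection. Here the increase is stable, so it will still be present at harvest, and drug-free growth spares you an acute stress response in one group. Matched confluence and division rates keep the cultures comparable, while unchanged GAPDH expression makes the normalisation sound.

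Subtract the GAPDH Ct from the PVT1 Ct for each culture, then compare each resistant line with its own parent, doing the statistics on the three independent ΔCt values per line. Scatter between well-handled cultures is usually a few tenths of a cycle, comfortably smaller than the expected shift.

You should see similar GAPDH Ct values at equal input and a ΔΔCt near −1.6, meaning about threefold higher PVT1 in both resistant PANC-1 and resistant SW1990 than in their respective parents.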